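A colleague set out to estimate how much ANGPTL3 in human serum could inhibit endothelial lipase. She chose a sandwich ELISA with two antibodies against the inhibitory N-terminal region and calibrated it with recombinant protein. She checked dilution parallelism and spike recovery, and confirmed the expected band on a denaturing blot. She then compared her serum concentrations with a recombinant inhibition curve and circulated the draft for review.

The draft measures total ANGPTL3 and interprets it as active protein. Inhibition requires trimers. Recombinant standards are mostly trimeric, but serum appears to contain mainly full-length monomer, which two different antibodies detect even when both target the inhibitory region. Expect an overestimate of more than twofold. None of her checks would reveal it. I recommend removing the curve comparison and proceeding as follows.

1. Divide one monoclonal, preferably N-terminal, into two portions. Biotinylate one for capture and label the other for detection. This is the essential change, because capture occupies a monomer's only epitope.

2. Calibrate with wild-type protein whose trimer content has been checked by blue native PAGE or mass photometry. For intact trimers, divide ng/mL by 190 to obtain nM.

3. Separate pooled serum on Superdex 200 and assay the fractions for trimer, total ANGPTL3 and ANGPTL3/8. Expect one early trimer peak, with ANGPTL3/8 slightly later. The total assay should also show a larger, overlapping monomer peak.

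4. Repeat with separate spikes of wild type and trimerisation-defective L124A. Wild type should raise the trimer peak. The mutant should raise the second total peak while barely affecting trimer signal.

5. Confirm the monomer by immunoprecipitation and blue native PAGE. Size markers mislead because serum monomer elutes early, probably bound to another protein.

6. Test purified ANGPTL3/8, whose two ANGPTL3 chains could bridge the antibodies. Correct for cross-reactivity or change clones.

7. Standardise fasting, since meals raise ANGPTL3/8 and slightly lower trimers. Relate outcomes to trimer concentration, and also report total, ANGPTL3/8 and the trimer-to-total ratio in matching units.

The revision should acknowledge that monomer inactivity is inferred from mutants in vitro. Evidence for monomer predominance is also limited, so she should check the ratio in her own samples. The assay cannot distinguish trimers from larger oligomers, and its results are not validated predictors of percentage inhibition in vivo.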